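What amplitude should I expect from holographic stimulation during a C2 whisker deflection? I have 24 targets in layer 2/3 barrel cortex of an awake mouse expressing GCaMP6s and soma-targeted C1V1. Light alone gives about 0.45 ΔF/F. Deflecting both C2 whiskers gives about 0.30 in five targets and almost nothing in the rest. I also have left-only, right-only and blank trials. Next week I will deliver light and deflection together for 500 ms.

Separate those five from the other nineteen before predicting anything. If they are reliably driven and prefer the contralateral whisker, expect them to average about 0.45 + 0.30 = 0.75 ΔF/F, with nothing removed for inhibition.

Confirm their identity using trials you did not use for those amplitudes. The area under the ROC curve (AUC) for left versus right gives preference, and 2 × AUC − 1 for deflection versus blank gives responsiveness.

For untuned or ipsilateral-preferring targets, add the two responses and subtract roughly 0.1. Your nineteen should therefore land near 0.35, lower than with light alone. The net suppression from whisker input falls mainly on cells like these. Simple addition would overshoot for them, while docking all 24 would shortchange your five by the entire correction.

Treat 0.1 as a first guess, since it has had little testing across preparations. Next week, shuffle light-only, whisker-only and blank trials among the combined ones. Calculate the sum minus the combined response for each group, and check that it nears zero at high responsiveness.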